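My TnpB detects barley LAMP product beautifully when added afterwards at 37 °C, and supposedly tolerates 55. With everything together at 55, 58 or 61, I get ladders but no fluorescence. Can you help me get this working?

Most likely all three temperatures are too hot. Tolerating 55 °C alone doesn't mean working there throughout a LAMP reaction. Each activated TnpB cuts many reporters, so keeping it active matters more than amplicon yield, and a cooler reaction can fluoresce without a visible ladder.

Run the complete mix from 42 to 54 °C in 2 °C steps, with loop primers, preloaded guide, about 1,000 target copies and matched blanks. Read at 40 minutes, continuing to 90 if needed, and judge by fluorescence above the blanks. Around 48 °C is a reasonable guess, though your enzymes and primers may differ. Confirm with template dilutions, barley extracts and a related cereal, since cooler LAMP may misprime.

If signal stays weak, three checks will separate the main possibilities:

- For heat damage, hold TnpB with its guide in LAMP buffer at your reaction temperature for 0, 10, 20 and 40 minutes, then add good amplicon and reporter at 37 °C. If activity falls, reduce heat exposure or test about 5% trehalose as a stabiliser. Also try fresh complex on amplicon at that temperature, since it might survive but cleave poorly when hot.
- For mix incompatibility, test it on heat-inactivated amplicon with and without primers and polymerase. If they inhibit, try a third of the primers and 30% less polymerase, then rescan. Also test it at 37 °C in undiluted, finished LAMP mix. If that fails, try an extra 2 to 6 mM magnesium, since dNTPs and pyrophosphate bind it.
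- For incorrect product, run your usual 37 °C detection on a failed one-pot reaction. Signal means the right amplicon is there. Ladders without signal suggest nonspecific product, possibly because TnpB cut the early template, so reduce it fourfold and check your no-template control on a gel.

The sealed fallback is to keep your two temperatures. Put about 5 µL of TnpB, guide and reporter inside the cap, above 10 to 20 µL of LAMP mix under mineral oil. Amplify at 61 °C for 30 to 40 minutes with no lid heating, cool to 37 °C, spin down, mix and read for your usual time. An open block or shallow water bath helps keep the cap cool.

If you need a single mixture and cooler LAMP fails, I would switch to RPA at 37 to 39 °C to keep TnpB, or use AapCas12b with a new guide at about 60 °C to keep LAMP.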